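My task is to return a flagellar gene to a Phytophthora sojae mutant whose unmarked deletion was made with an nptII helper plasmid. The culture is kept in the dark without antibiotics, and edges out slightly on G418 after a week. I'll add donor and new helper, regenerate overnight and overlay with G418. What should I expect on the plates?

I'm treating "nearly off" as "off", and partial inactivation often leaves enough function to do the job. Yeast proteasomes stay together when one docking tail is trimmed by a residue, possibly because the rest still binds, and only removing the whole motif exposes its role.

My remnant is nptII expression, betrayed by that slight growth. I should expect numerous false positives, which would make the transformation look much better than it was.

Fortunately I needn't remove the gene. Once it is totally silent, fresh nptII selects cleanly. I'll continue drug-free subculture until nothing grows on 50 µg/ml G418 and RT-PCR finds no transcript, and use the line only when mock-transformed protoplasts regenerate well but produce no resistant colonies.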